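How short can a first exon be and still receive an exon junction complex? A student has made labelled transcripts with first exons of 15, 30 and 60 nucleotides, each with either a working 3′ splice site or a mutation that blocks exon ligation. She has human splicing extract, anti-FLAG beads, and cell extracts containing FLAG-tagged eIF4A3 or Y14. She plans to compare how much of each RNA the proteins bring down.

Put 1% Empigen BB in the binding buffer and all washes, and score deposition from the RNA that remains. Neither bait needs crosslinking.

To see why, consider what shortening the exon changes. A 15-nucleotide exon lacks the site 20–24 nucleotides upstream of the junction, yet its stalled spliceosome still recruits eIF4A3. Gentle washing preserves that association, making an empty exon look occupied. An exon with room for the complex lets ATP-bound eIF4A3 grip the RNA and MAGOH–Y14 latch it closed. Empigen strips off the recruited protein but spares this latched unit, including the indirectly bound Y14. Detergent resistance therefore reports the event she wants to measure.

First, supplement the splicing extract with each bait or a tag-only control, and incubate with each transcript for about two hours. Include an intronless RNA. Bait added afterwards would hardly enter finished complexes.

Next, halve the reactions. Bind and wash one portion in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Handle its partner identically, with Empigen added.

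Then release the RNA with proteinase K, extract it and run it alongside 12% of the starting material. If that lane gives signal I, the total was I/0.12. With bead signal P and tag-only signal B, the recovered fraction is thus 0.12(P − B)/I.

Finally, check the extremes. The 60-nucleotide versions, stalled or spliced, should persist with both baits. The stalled 15-nucleotide version should come down only with eIF4A3 and vanish in Empigen. Its spliced counterpart and the intronless RNA should be near background throughout. Judge the 30-nucleotide versions against these.

Support is qualitative and limited to one substrate family in human extracts. Estimate detergent losses from the paired 60-nucleotide mRNA samples before interpreting a weak band.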